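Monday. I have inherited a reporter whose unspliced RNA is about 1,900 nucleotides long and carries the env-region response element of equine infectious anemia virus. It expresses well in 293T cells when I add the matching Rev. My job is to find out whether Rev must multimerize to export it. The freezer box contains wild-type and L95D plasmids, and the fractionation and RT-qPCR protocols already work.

That freezer mutant would probably say yes whatever the truth is. L95D spoils nuclear localization along with multimerization, so even RNAs that tolerate weak assembly go unexported.

Since my RNA is fairly short, multimerization may be dispensable. I'll insert an SV40 nuclear localization signal just before L95D's stop codon, confirm nuclear staining, and compare export with wild-type and no-Rev wells. Rescue is partial, so I can't interpret a small drop. E109K is my alternative, normally localized but milder.

Longer transcripts tend to need multimerization more, so my conclusion will cover this reporter only.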